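A hasty observer would say that splicing inhibitors promote stress granules, the clumps of RNA and protein in troubled cells, since one such drug produces similar spots. Blocking splicing actually suppresses true granules. Resting cells have almost none to lose, so the suppression appears only under stress.

Engineered heart muscle with a faulty potassium channel can mislead too. It beats steadily in an adrenaline-like drug, yet irregularly when attached nerves carrying the same fault are stimulated. In both cases, the simpler test omits the circumstance in which the effect matters.

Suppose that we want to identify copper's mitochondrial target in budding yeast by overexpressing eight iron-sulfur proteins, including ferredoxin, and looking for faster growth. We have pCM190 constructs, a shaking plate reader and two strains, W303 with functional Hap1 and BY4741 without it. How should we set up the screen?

This screen asks whether more of a component helps, and extra supply helps only where supply is limiting. Copper provides one challenge, but a host with robust mitochondria probably has enough reserve to make added protein redundant. Like the resting cells, it could conceal a real effect, and we would discard a true target.

A mild host defect can make rescue visible. Extra ferredoxin protects BY4741, whose respiratory regulator Hap1 is defective, but not W303 or BY4741 with HAP1 restored, although the evidence covers only this protein and metal. Choose BY4741 and leave its antioxidant defences intact, since removing them can erase or reverse rescue. In minimal medium with 2% glucose and no doxycycline, try 0.6–1.1 mM copper nitrate to slow growth without stopping it. Compare each construct with empty vector, with and without copper, in three independent experiments. If W303 must be used, test partial loss-of-function alleles for copper sensitivity instead.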